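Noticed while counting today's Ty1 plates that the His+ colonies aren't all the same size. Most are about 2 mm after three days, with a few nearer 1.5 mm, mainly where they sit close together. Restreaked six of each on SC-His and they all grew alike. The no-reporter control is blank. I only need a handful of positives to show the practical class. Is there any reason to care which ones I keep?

No, any of them will do. Colonies that sit close together compete for nutrients and end up a little smaller, and yours grew alike once restreaked, so there's no sign of a heritable difference. With the no-reporter control blank as well, you have good positives for the class.

Keep four or five well-isolated colonies from the restreaks, ideally tracing back to different cultures if you want to call them independent events. Sealed plates will last a few weeks at 4°C, or you can freeze stocks in 15% glycerol at -80°C for next year.

About three days before the practical, streak them on fresh SC-His at 30°C beside the original reporter strain and the no-reporter control. A matching YPD plate makes the point nicely, because students can see that everything is alive but only the positives grow as full streaks without histidine.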